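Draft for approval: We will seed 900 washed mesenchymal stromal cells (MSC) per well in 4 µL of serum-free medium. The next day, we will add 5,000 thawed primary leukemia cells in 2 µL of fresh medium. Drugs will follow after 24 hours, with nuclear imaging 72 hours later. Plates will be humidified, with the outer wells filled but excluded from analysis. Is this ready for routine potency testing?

Comments: Evaporation is the usual concern at these volumes, but the humidification and unused border address it. My concern is that the readout relies on an established cell sheet tolerating newcomers. When a sheet like that breaks up, both populations collect in dense aggregates, and automated counts cease to track cell survival.

The second addition puts you at risk. Primary leukemia cells in fresh medium can detach MSC, by an unknown mechanism, so a sizeable minority of screens may give depleted stromal counts and unreliable potencies. A clean pilot would not clear the plan, since even aliquots from one patient differ.

Suspend the cells in MSC-conditioned medium as standard. This reduces detachment, though it doesn't abolish it, and has no evident effect on drug responses. Amend as follows.

1. Seed separate MSC dishes in growth medium about six days before thawing.
2. Three days before thawing, at about 70% confluence, rinse with PBS and change to serum-free screening medium.
3. Seed the assay plates as drafted.
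4. On thawing day, centrifuge the medium from the dishes and use it at once, undiluted, to suspend the leukemia cells.
5. Gently add 2 µL to the existing 4 µL.
6. Inspect for holes and clumps before dosing and at readout, and repeat screens with strong detachment.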